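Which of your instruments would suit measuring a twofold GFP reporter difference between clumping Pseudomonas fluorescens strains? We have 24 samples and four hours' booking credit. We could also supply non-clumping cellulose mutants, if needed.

A flow cytometer with a 488 nm laser and a roughly 530/30 filter would be my choice, using your clumping strains, dispersed after growth. It resolves twofold differences well, and 24 samples should take about two hours including setup. Confirm when booking that the instrument available is set up for bacteria.

Take your result from the cellulose-intact pair. A shared matrix deletion can interact with the mutation you are studying and change the ratio, particularly for a matrix promoter. That may not happen in your strains, but use the cellulose mutants alone only once both pairs give closely matching ratios.

1. Bring both strains, plus the cellulose mutants if you want that comparison, with biological triplicates and a GFP-free control. That control matters because pyoverdine adds background fluorescence.
2. Grow under the conditions of your phenotype and harvest whole cultures at matched growth stage. Disperse by vortexing, gentle sonication or cellulase, treating all samples alike, and check by microscopy. Wash, and dilute to about a million cells per mL in filtered PBS.
3. Pass samples through a 35 to 40 µm strainer. This prevents blockages, although small aggregates still get through.
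4. Trigger on side scatter, run slowly, gate on single cells, and compare median fluorescence from at least 20,000 events.

If clumps persist, the single cells may be unrepresentative, so use your remaining two hours for confocal microscopy on a subset with fixed settings, ideally with a constitutive red marker for normalisation.

A plate reader is the cheapest alternative for washed, fully dispersed cells with a bright reporter, but clumps make its OD600 normalisation too unreliable for a twofold difference.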